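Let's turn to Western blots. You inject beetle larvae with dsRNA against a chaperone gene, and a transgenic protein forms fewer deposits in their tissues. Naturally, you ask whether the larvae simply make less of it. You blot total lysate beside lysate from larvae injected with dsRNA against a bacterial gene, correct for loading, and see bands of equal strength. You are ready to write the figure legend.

But both bands might have faded. The bacterial sequence could silence a beetle gene through one short match, lowering transgene expression as much as your knockdown does. Repeating those two lanes cannot expose that.

So add uninjected larvae and a second, unrelated control dsRNA, and quantify independent batches. If all agree, write "unchanged." If only your original control runs below uninjected, replace it and reassess both expression and deposits. If both controls fall equally, suspect the treatment itself and compare at matched doses. Evidence on how often this happens is sparse, so let those extra lanes decide.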